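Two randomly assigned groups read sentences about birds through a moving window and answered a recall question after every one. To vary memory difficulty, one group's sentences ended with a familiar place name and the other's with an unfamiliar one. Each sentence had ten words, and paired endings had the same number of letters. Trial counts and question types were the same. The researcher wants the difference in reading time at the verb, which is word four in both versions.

A verb's log reading time can be written as a baseline plus contributions from condition, total sentence length, practice, reader and item. Subtracting the condition means gives

expected difference = condition effect + length effect,

because randomization balances readers in expectation, and items and practice are shared.

The second term matters when recall is made harder by adding words. Longer masked sentences can be read substantially faster even on unchanged early words. Here, however, both versions contain ten words and present the same mask. The length term is zero, so the ordinary comparison estimates what the researcher wants.

Code familiar as −0.5 and unfamiliar as +0.5, standardize trial, and fit

log(RT) ~ condition * trial + (1 | participant) + (1 | item),

with random slopes where supported. The condition coefficient b is a log ratio, so the percentage difference is 100 × (exp(b) − 1). Transform its confidence limits in the same way.

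Since the verb appears before the place name, interpret any difference as an adjustment to the kind of sentences that group has been reading. No additional baseline group is needed.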